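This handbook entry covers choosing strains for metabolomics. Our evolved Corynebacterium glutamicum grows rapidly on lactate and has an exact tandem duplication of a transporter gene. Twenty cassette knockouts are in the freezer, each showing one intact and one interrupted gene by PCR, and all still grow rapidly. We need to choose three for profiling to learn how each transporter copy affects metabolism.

1. Identify the interrupted copy before choosing. Recovery can be so lopsided that all twenty retain the copy driving growth.
2. Run two PCRs, pairing a primer beyond the insertion site with either an upstream primer outside the duplication or a junction-spanning primer. The enlarged product locates the cassette, and obtaining both confirms that the duplication remains.
3. Submit both mutant types with the parent, since one type cannot represent the other.
4. If a type is absent, label that copy untested and assess its upstream region with a reporter, because profiling these clones cannot establish redundancy.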